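Motif analysis is meant to reveal which DNA-binding proteins explain inherited differences in chromatin opening. If you search every open region of a mixed tissue at once, a protein that matters in just one cell type gets lost among meaningless matches. Search within that cell type's regions and it can emerge. Pooling buries effects that belong to a subset.

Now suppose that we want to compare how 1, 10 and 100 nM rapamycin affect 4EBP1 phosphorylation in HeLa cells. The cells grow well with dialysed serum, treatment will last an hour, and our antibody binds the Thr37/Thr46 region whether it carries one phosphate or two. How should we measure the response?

Think of everything that antibody binds as the mixed tissue, and doubly phosphorylated protein as the subset. Here the remainder can actually push back, because the single form can rise as the double falls. A Western could give us a flattened dose curve and a false impression of resistance.

We therefore need a separate curve for each form, and that takes physical separation. Label vehicle cultures light and treated cultures heavy by SILAC. For each dose, mix equal protein and digest 100–200 µg, leaving the two sites together. Capture with that very antibody, and let the mass spectrometer distinguish one phosphate from two. Then plot each form's heavy/light ratio, corrected for total 4EBP1.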